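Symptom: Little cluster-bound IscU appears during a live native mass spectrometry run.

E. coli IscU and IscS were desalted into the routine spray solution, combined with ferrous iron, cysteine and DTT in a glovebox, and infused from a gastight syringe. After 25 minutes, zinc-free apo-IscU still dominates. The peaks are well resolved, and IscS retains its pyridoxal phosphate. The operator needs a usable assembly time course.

Likely cause: If the solution is ammonium acetate, it is inhibiting assembly. Neither sharp peaks nor a bound cofactor show that IscS is turning over.

Remedy: Transfer both proteins into oxygen-free 200 mM ammonium formate at pH 8.0. Repeat with 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, adding 0.2 µM IscS last.

Verification: Formate also costs some activity, so measure the loss before returning to the instrument. Prepare two sealed anaerobic cuvettes, one with the formate reaction and one with the same reactants in 50 mM Tris, 150 mM NaCl, pH 8.0. Record absorbance at 456 nm and divide by IscU concentration and path length. The formate-to-Tris ratio of initial slopes estimates the activity remaining. If neither cuvette responds, examine the proteins, reagents and oxygen exclusion. Otherwise, infuse a new formate reaction and confirm that the cluster-bound fraction rises on the same timescale as the absorbance. Use the rates only for comparisons within formate.

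Caution: Keep roughly one IscS per fifty IscU. Forcing the reaction with more enzyme crowds the spectrum with +32 Da sulfur adducts.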